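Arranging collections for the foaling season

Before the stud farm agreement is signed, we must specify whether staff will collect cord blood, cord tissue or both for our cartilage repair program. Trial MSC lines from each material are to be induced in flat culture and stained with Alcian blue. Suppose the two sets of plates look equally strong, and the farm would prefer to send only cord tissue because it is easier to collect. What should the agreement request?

Base the agreement on cartilage built in 3D. Equine cord matrix cells match cord blood cells by eye in a stained monolayer, but they make little cartilage matrix in 3D, where cord blood cells make plenty. Accepting the plates as a tie could waste a season's collections.

1. Save RNA before induction and compare Col2a1 and Sox9 against one shared calibrator, so that all lines sit on the same scale. Both are higher in cord blood cells. This gives an early indication, although prediction for individual lines is untested.

2. Examine coded induced and uninduced monolayers at 20× with phase contrast, and log the position of the stain. Overall color hides the difference between the intracellular blue seen in cord matrix cultures and the extracellular blue of cord blood cultures. Reject nothing at this stage, because location may reflect tissue origin rather than capacity.

3. Load 500,000 cells in 20 µl onto each 5 × 2 mm type I/III collagen sponge. Leave for 1 hour at 37 °C so that the cells attach before medium is added.

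4. Culture for 28 days at 21% oxygen in incomplete chondrogenic medium with 50 ng/ml BMP-2 and 10 ng/ml TGF-β1. This step matters most because it clearly separates the sources, so start it well before the signing date. Keep sponges without growth factors to show what induction adds.

5. Assess safranin O staining and type II collagen protein, which show deposited cartilage matrix. Measure Col2a1, Acan and Sox9 mRNA to see whether gene expression agrees.

6. Include type I collagen and alizarin red, since a repair program needs to know how fibrous or mineralized the tissue is.

7. Name the source with abundant cartilage matrix in the agreement. Expect that to be cord blood, and budget for blood collection kits and staff training.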